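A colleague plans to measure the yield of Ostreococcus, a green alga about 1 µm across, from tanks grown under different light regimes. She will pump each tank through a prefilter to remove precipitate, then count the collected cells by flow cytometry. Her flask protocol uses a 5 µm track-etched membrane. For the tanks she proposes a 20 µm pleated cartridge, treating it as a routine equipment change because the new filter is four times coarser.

The filter substitution needs revising. A coarser rating does not ensure better passage when one moves from a membrane to a cartridge. Cultured Synechococcus, of much the same size as this alga, is recovered almost completely through a 5 µm track-etched membrane, yet a third to a half goes missing with 20 µm cartridges, pleated and spun-bonded alike. Ostreococcus may well share that fate, in which case the tank yields would be understated.

She should begin with 35 µm pleated polypropylene, which can bring Synechococcus recovery back to roughly 90%. She should then pump a counted Ostreococcus culture through the full collection system, in its usual medium and at the planned volume and flow, and divide the total cells collected by the total put in. Two or three runs with each of the cartridge and the membrane will do. That ratio reveals a shortfall whether cells stay in the fibres or disappear later in collection.

If the cartridge lags, she should test a coarser one. I recommend starting the light experiment once cartridge and membrane recoveries agree.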